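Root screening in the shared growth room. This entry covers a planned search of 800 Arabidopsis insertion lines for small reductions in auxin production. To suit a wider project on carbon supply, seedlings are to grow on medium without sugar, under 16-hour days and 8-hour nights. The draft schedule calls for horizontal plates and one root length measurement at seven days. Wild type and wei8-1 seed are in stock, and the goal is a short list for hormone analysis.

The sugar-free medium and nightly darkness stand out here. Mild auxin mutants can look nearly normal on horizontal plates, and the vertical protocol that exposes wei8-1 uses sucrose and continuous light. Its benefit may carry over to this room, but a screen of 800 lines needs a pilot.

1. Pour reference plates with 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, pH 6.0, and a second set without sucrose. Keep the firm agar, since it belongs to the setup that works.

2. Stratify wild type and wei8-1 for three days at 4 °C. Surface-sow them side by side, 20–30 per row, and give two hours of light at room temperature to induce germination.

3. Stand all plates vertically in darkness for three days at 22 °C. Keep them vertical for four more, with the reference set in continuous light and the sugar-free set under the room's cycle. In the reference conditions, wei8-1 develops strongly impaired gravitropism and degenerating meristems while wild type stays healthy, which gives you a standard for comparison.

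4. Divide each root's downward base-to-tip distance by its length, so that straight downward growth scores one. Image tips stained with propidium iodide and count the degenerated fraction. Length alone would miss these features.

5. Inspect the reference set first. If the genotypes look alike, verify the seed stock, because no negative result can be trusted until they differ.

6. Plan to confirm hits by auxin measurement or rescue, since transport and signaling mutants can look similar. Record normal lines as having no detected defect, as deficits milder than that of wei8-1 can escape notice.

7. If the genotypes separate clearly in the sugar-free set, screen under those conditions with both controls. If they separate only in the reference set, screen on sucrose with the dark-to-continuous-light schedule.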